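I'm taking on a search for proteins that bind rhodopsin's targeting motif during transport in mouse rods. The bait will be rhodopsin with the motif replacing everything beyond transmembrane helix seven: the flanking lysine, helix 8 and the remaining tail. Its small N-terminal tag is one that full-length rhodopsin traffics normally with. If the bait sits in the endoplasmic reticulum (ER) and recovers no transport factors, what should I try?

Anyone would suspect the tag first, but the full-length protein tolerates it.

The bait, though, is made by stripping out a region to silence one kind of activity. Such a removal can disturb unrelated work, and the whole result gets attributed to the activity we had in mind. Deleting yeast FLO11 to make colonies smooth also shifts many genes, possibly through feedback, and smoothness is wrongly held responsible.

I mean to remove competing binding sites, but I'm also removing the lysine that probably fixes the helix's cytoplasmic end. A bait held in the ER would miss later transport factors, and I'd wrongly infer that they need the larger tail.

The next thing to try is that single lysine, since a flush truncation needs it as well as the motif to get out. I'll restore it with and without the motif, and compare both flush versions by imaging and endoglycosidase H resistance. Rescue should be partial. Once lysine plus motif shows ER exit, I'll repeat the pull-down with that bait before lengthening the tail.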